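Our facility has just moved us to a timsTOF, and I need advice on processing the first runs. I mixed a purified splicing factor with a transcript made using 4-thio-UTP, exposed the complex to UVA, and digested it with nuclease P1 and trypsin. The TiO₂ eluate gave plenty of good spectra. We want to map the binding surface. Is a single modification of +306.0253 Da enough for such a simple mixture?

Add +385.9916 Da before you search. This is 4-thio-UMP minus H₂S plus a second phosphate as HPO₃. P1's specificity predicts only one phosphate per nucleotide, yet the doubly phosphorylated form can be the commonest adduct after TiO₂. A different analyser gives you no reason to omit it, and dinucleotide entries cannot match it.

Try dinucleotides and H₂S-retaining forms in a pilot, and discard unconvincing ones. Permit attachment anywhere and two or more missed cleavages. Let the adducts fragment, choosing the remnants that maximise matches at 1% false discovery rate.

Keep protein phosphorylation switched off, but remember that a phosphorylated splicing factor peptide bearing +306.0253 Da has an identical precursor mass. Each assignment needs several ions showing that its serines, threonines and tyrosines lack phosphate. Also treat an aliquot with lambda phosphatase, checking separately that ordinary phosphopeptides decline. The enzyme largely spares nucleotides, so a true diphosphate survives.

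Support for this adduct's dominance is limited to yeast work, so tally the forms on your own instrument.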